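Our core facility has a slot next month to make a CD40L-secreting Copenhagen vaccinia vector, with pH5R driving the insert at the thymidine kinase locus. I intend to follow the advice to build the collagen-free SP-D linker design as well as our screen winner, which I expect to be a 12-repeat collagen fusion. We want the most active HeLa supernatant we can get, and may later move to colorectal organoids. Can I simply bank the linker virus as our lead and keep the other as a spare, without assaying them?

Compare the two viruses' supernatants before you name a lead. That comparison is the purpose of building both. With the G79–P114 segment in your vector and cells, you should expect the linker virus to win clearly: the collagen fusions lead in transfected, infected cells but yield less protein as recombinants. Still, the reason for that loss is unsettled, and a short experiment will tell you what your own stocks deliver.

1. Check the order form. The linker insert should run from the signal peptide through human SP-D A21–S45 and D223–E252 to (GGGS)3 and finally the CD40L ectodomain. Confirm also that your collagen candidate uses G79–P114, since the expectation applies to that segment.

2. Titre both stocks, plate HeLa cells at one density in one medium volume, and infect at an MOI of 0.1.

3. Harvest after 48 hours. Assay serial dilutions for CD40 activation and immunoblot equal volumes for secreted fusion. Judge activity per volume, because correcting for protein would erase the very difference you care about.

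4. To learn whether a shortfall comes from production or growth, include infections at MOI 1 as well as 0.1, run a matched plasmid screen, and titre the progeny. Equal virus yields with less protein at both doses indicate a production problem. Lower virus yield, or a reversal confined to the low dose, indicates dose or spread. Either way, using the linker design avoids the collagen design's problem without curing it.

5. Keep both stocks for the organoids. An advantage in HeLa cells should not be assumed in other cells or in animals, so repeat the paired comparison when you move.

Ask the facility for both builds, put the assay in your calendar, and bank as lead the one that gives you more activity.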